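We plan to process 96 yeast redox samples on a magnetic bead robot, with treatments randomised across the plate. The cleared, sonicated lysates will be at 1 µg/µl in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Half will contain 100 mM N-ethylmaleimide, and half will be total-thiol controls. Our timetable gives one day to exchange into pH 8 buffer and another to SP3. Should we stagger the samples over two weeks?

Plate position often causes anxiety, but your randomisation keeps it from being confounded with treatment.

I would look at the day spent making samples resemble a protocol's usual input. A preparatory step can seem essential when we picture molecules as they exist in water, yet be irrelevant to a process that works by making them insoluble.

In your case, the picture is of SDS-coated proteins that bind negative beads reluctantly and need the recommended buffer to do so. More probably, ethanol loosens the detergent and brings the unfolded protein down onto the beads, while concentrated MES reduces repulsion. Underrating that capture would cost you a day and split the experiment into batches. It would also leave your unblocked controls at a pH where thiols oxidise faster.

SP3 takes up about 90% or more directly from this pH 6.0 buffer, and tolerates 100 mM N-ethylmaleimide. That knowledge comes from albumin and mammalian lysates, so treat it as likely for yeast on a robot, and test a few wells before fixing dates.

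Use unadjusted lysates of both kinds in a deep-well plate. Mix 200 µl with 40 µl of beads at 50 µg/µl for five minutes, add 400 µl of absolute ethanol, mix for five more, and collect for two. Estimate unbound protein on a gel beside dilutions of the input. If it is well above 10–20%, check ethanol delivery, bead dispensing and DNA shearing before suspecting pH. Otherwise, cancel the exchange day and run all 96 together at pH 6.0.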